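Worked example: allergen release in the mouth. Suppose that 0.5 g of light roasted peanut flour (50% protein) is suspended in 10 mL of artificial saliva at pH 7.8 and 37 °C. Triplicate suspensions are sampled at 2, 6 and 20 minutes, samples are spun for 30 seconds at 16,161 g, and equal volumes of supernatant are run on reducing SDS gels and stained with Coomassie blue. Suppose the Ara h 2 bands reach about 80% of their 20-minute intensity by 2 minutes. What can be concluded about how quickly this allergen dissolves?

Let's follow Ara h 2 from flour to band. We start with 250 mg of protein, of which Ara h 2 is a modest fraction. It is small, very water-soluble and stabilised by disulfides, so once wetted it should leave fine particles readily. Some may remain trapped or cross-linked by roasting, and we discard that with the pellet.

Next we spin. Could suspended flour survive and then dissolve in SDS sample buffer, masquerading as early release? At about 16,000 g, particles a few micrometres across sediment within seconds, so 30 seconds removes nearly all the flour mass. Very fine aggregates and oil droplets may remain, but they would have to carry a large share of the Ara h 2 signal to create this result. That is unlikely for such a soluble protein. Extraction does continue during handling, so our two minutes is effectively closer to three.

On the gel, reduced Ara h 2 runs as a doublet at roughly 17 and 19 kDa. We compare the same protein in equal volumes, so its dye binding cancels out. Heavy overloading could flatten the difference, but within the normal staining range, intensity tracks concentration.

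We can conclude that Ara h 2 dissolves quickly: about 80% of what is released by 20 minutes is already in solution within roughly two minutes, a timescale relevant to eating. That percentage refers to the 20-minute extract, not the flour's total content, and our first sample comes too late to give a precise initial rate.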